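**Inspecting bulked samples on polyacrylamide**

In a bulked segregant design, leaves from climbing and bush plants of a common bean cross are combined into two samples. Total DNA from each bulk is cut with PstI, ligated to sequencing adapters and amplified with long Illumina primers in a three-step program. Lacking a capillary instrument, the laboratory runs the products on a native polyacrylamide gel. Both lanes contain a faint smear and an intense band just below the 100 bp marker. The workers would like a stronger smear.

Neither bulking nor the choice of gel alters the diagnosis. A dominant band near 90 bp from this material is probably amplified from mitochondrial DNA. It resembles primer dimer, but the primers appear to bind imperfectly to this multicopy genome, giving a product that needs no adapters and competes with the library. Extra cycles would favor it further.

Reduce the template first. Suspend each bulk of frozen, powdered young leaf in 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl, pH 8. Centrifuge for 10 minutes at 200 g, pour off the released organelle DNA and extract the pelleted nuclei.

Then discourage imperfect binding. With primers able to anneal at 72°C, denature for 2 minutes at 95°C, alternate 20 seconds at 95°C with 20 seconds at 72°C about 24 times, and finish with 5 minutes at 72°C. Look for a weaker band on an analytical gel before excising 200 to 500 bp.

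The mechanism is unproven, but the source is testable. Total and mitochondrial DNA should give the band, whereas water and nuclear, chloroplast and lambda DNA should not.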